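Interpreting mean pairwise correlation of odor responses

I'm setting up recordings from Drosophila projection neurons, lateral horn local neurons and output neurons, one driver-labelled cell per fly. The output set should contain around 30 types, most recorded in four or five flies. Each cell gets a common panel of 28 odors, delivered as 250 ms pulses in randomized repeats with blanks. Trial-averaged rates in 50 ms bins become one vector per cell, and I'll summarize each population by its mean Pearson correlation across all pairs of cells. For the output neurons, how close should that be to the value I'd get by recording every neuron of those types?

The mean across all pairs is a weighted average of within-type and between-type correlations. Recording each type repeatedly could inflate it, since cells of one type tend to respond alike, so the weight carried by those pairs is the first thing to calculate.

Thirty types with four or five cells each give about 135 cells. Each has roughly 3.5 same-type partners among 134 others, so about 2.6% of pairs are within type. If within-type correlation exceeds between-type correlation by 0.5, those pairs raise the mean by only about 0.013. The complete population also contains such pairs: about 3% if there are ten cells per type. The difference between sample and census from this source is then only a few thousandths. Serious inflation would require a handful of types to dominate the recordings, which this design avoids.

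A second consideration is that near-equal sampling weights types equally, whereas a census weights them by cell number. This would matter if the most numerous types were also unusually similar or dissimilar to the rest. With 30 types, moderate differences in abundance should largely average out, and nothing given suggests a strong association. Reweighting by anatomical cell counts provides a simple check.

Finally, every sampled pair spans two flies, while neurons within one animal can share state and wiring idiosyncrasies. Randomized, trial-averaged presentations reduce the contribution of shared fluctuations, and stereotyped lateral horn tuning should keep the remaining difference modest.

The sampled mean should therefore be close to the value from recording every neuron of those types under the same protocol, probably within a few hundredths as a rough estimate. It can be used as planned, with uncertainty estimated by resampling cells within types, because the pairs are not independent.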